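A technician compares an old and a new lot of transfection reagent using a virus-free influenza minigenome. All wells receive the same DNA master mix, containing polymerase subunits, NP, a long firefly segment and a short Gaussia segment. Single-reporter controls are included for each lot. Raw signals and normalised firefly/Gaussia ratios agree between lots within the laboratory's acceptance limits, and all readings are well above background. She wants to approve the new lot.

Question 1. When can a normalised ratio hide lost output in this assay?

It can do so when polymerase is raised without NP, which may depress the long reporter while making the balance look better.

Question 2. Does that apply here?

It does not. One master mix fixes the proportion of polymerase to NP for both lots, and the raw signals agree too.

Question 3. What should she do?

She should record the new-to-old comparison for each signal and the ratio, then approve the lot as usual. No support plasmid titration is needed.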